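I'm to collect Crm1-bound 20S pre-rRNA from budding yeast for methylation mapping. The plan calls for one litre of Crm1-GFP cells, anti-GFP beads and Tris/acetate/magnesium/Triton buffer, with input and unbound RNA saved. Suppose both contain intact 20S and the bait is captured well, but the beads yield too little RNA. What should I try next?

RNase would be everyone's first guess, but intact 20S after the incubation argues against it.

I'm relying on a reversible contact as a purification handle. Such contacts can give way during isolation, making their partners seem scarce. It reminds me of baculovirus delivery stocks, which after concentration and filtering still deliver genes but little protein, probably because the loosely enclosed cargo escapes.

If Crm1 sheds its cargo too, I could waste weeks scaling up for a supposedly rare species. This buffer can in fact abolish Crm1's recovery of every pre-rRNA, from 35S onward, despite suiting assembly factors. The cause is unidentified.

I'd therefore switch completely to 25 mM sodium phosphate (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM vanadate and 0.2% NP-40 Alternative, with protease and RNase inhibitors. No Ran supplement is needed. Before growing more cells, I'd compare both buffers on one extract, looking for 35S, 27S and 20S above untagged background.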